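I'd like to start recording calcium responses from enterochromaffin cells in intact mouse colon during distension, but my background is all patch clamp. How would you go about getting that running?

I'd start with an opened, flat piece of colon under an upright microscope, and move to a pressurised tube once that works. Movement will be your main difficulty, and a sheet is much easier to keep in focus.

Use Tph1-CreER with Cre-dependent GCaMP6 and tdTomato, so you can find silent cells and correct for motion. Give tamoxifen for five days and image within about a week, because the epithelium turns over. Check specificity by staining for serotonin. NeuroD1-Cre is an alternative, but labels other enteroendocrine cells too.

Dissect in cold Krebs bubbled with carbogen, open along the mesentery and pin mucosa up on Sylgard. Stick to one region, since proximal and distal cells differ. Perfuse at 2 to 3 mL/min and 32 to 35 °C, clear mucus gently, and finish within about two hours. Nifedipine at 1 µM quiets the muscle but can blunt enterochromaffin calcium signals, so first try atropine at 1 µM or peeling off the muscle. Use a 20x dipping objective at 5 to 10 Hz, ideally on a spinning disk or two-photon.

Spend the first sessions getting reliable responses to 50 mM KCl, then poke with a fire-polished pipette on your patch manipulator. Next, attach one edge to a motorised manipulator and stretch by 10, 20 and 30% for ten seconds each, two to three minutes apart. Keep perfusion constant, since shear also stimulates these cells, and finish with KCl to identify viable nonresponders.

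For true distension, cannulate both ends of a 2 cm segment and step a reservoir through roughly 10 to 60 mmHg with an inline transducer. You'll probably need two-photon to see through the wall. Stay with the sheet if you mainly want pharmacology.

Register on the red channel and report the green to red ratio. Collect a small, fast z-stack if you can, because a cell leaving the focal plane can look very convincingly like a response.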